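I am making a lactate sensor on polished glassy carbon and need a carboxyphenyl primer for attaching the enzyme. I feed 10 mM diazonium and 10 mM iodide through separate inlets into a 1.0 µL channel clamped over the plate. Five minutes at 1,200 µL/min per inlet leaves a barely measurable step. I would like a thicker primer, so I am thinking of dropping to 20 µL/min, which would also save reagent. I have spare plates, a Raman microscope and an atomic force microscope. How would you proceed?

I would reduce the flow only part of the way. The reaction that supplies aryl radicals also supplies iodine, which captures them at close to the diffusion limit. When that loss dominates, radical concentration is roughly production rate divided by k[I₂], with k around 10¹⁰ M⁻¹ s⁻¹. Liquid that lingers collects iodine, so your slow setting could leave as little primer as your fast one.

First, convert the settings to residence times by dividing volume by total flow. You are now at 0.025 seconds and propose 1.5 seconds. That jumps over the region near 0.2 seconds where I would begin, which for you is 150 µL/min per inlet.

Second, coat plates at 75, 150 and 300 µL/min for five minutes each. Put most of your effort here, since the starting value comes from limited evidence on graphite and may shift in your cell. If the highest or lowest flow does best, test beyond it. Should plates run short, stay with your best measured setting.

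Third, scratch through each primer without cutting the carbon, and measure the step at the same distance along and across the channel. The iodide side will probably be thinner. Check on a blank that your polish lets you resolve 1 nm. Raman D/G will not give thickness, and glassy carbon already has a strong D band.

Fourth, take several heights from inlet to outlet. If they climb and then drop, avoid going slower. That shape fits iodine scavenging, although it does not prove it.

Finally, keep the chosen flow and add time. Graphite suggests minutes for about 2 nm and hours for about 3 nm, but confirm this on your plates.

If bare patches turn out to trouble the sensor more than a thin primer does, try 30 µL/min per inlet for an hour and inspect the coverage.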